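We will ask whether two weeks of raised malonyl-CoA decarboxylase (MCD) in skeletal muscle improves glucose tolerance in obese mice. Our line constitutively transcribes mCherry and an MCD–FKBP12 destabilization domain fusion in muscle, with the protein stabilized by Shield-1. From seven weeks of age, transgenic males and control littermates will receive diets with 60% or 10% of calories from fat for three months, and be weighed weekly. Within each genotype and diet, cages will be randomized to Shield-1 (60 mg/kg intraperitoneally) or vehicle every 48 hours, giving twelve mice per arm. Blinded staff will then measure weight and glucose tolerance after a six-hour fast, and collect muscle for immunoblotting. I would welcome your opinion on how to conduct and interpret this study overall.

Your glucose curve will reflect the dose given, insulin secretion, hepatic output and tissue uptake, so I would first ask what besides muscle MCD could move it. Shield-1 or two weeks of injections could alter feeding, weight or stress. Your design handles this well: if MCD did nothing, any drug effect would appear equally in both genotypes, while an effect of mCherry or the insertion site would already appear with vehicle. Weights will show whether an improvement accompanies weight loss.

A real effect could also be hidden if the switch gave too little contrast. Destabilization domains leave some residual protein, and stabilization fades between doses. Basal leak would have to approach a metabolically saturating level to erase the comparison, which is unlikely, and your vehicle-treated transgenic blots will show how much there is. Test and collect muscle at a fixed interval after dosing, roughly within a day, and check a few spare mice at 48 hours. Blot for the fusion itself, since mCherry does not report stabilization. Because a band does not prove activity, freeze some muscle rapidly for malonyl-CoA or enzyme measurements.

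Finally, dosing glucose by body weight gives obese mice more relative to their lean mass. That exaggerates the diet effect but should barely affect comparisons within a diet if weights stay similar. A fixed dose avoids it, and insulin samples at baseline and 15 minutes will help separate secretion from sensitivity.

I would run the study as designed. Make the primary test the genotype-by-Shield-1 interaction in glucose area under the curve among fat-fed mice, accounting for cage as the randomized unit, and use the low-fat arms to confirm that the diet impaired tolerance. Improvement confined to Shield-1-treated transgenics would support your hypothesis. Overlapping curves with confirmed induction would mean that two weeks of raised muscle MCD is insufficient to improve established glucose intolerance appreciably.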